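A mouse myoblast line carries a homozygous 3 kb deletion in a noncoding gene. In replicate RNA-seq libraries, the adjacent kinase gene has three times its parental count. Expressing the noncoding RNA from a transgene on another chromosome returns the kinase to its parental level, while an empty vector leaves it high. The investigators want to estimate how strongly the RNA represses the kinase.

Write the kinase's normalized count as C = P + T, where P comes from its own promoter and T from transcripts entering from outside. A ratio of counts measures regulation of the gene's own message when T is negligible.

T can become substantial when a deletion spares a promoter but removes the place where its transcripts end. An unexplained change beside a deletion therefore normally requires coverage plots for both strands and genotypes.

Now consider what the transgene does. It supplies RNA from another chromosome and puts no terminator back into the edited locus. Any excess caused by a missing terminator would remain, so C(rescued) − C(parental) would approximate that excess once P was restored. Here the difference is about zero. Lost termination thus does not explain the rise, and the ordinary calculation applies.

Fit the replicate counts with a negative binomial model and estimate fold repression as C(empty vector) / C(rescued), with a confidence interval. Report that the RNA lowers kinase expression about threefold and can act in trans, whether directly or indirectly.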